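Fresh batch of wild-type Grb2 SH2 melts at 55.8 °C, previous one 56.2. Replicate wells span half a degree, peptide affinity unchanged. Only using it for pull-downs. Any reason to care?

No, the batch is fine to use. A 0.4 °C difference is within the spread of your replicate wells, and unchanged peptide affinity shows that the property you need for pull-downs is intact. Both batches also melt far above any temperature they will see in the experiment.

Use the same amount of protein and the same conditions as before.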